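**Totals with opposing parts**

Tracer labelling is meant to show how much ether lipid cells make. In cells with defective peroxisomal fat breakdown, palmitate restores labelling of one lipid class, PE, but not another, PC, possibly because other PC species displace the labelled ones. Summing the classes understates the recovery.

Total body curvature is likewise meant to reveal changes in a worm's movement. Yet its regular wave often strengthens as its turning weakens, so the total can remain flat. Each measure conceals a large change by combining parts that behave differently.

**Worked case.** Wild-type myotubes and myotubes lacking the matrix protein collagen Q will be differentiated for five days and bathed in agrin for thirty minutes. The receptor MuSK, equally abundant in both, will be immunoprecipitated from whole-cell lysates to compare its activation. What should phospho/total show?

The denominator includes molecules that the stimulus never meets, so a change in their share can disguise the response of the rest. Internal MuSK resembles the unresponsive lipid class, while surface abundance and activation offset each other like the worm's two motions. On the few measurements available, this mutant has roughly 40% less surface MuSK, activated more strongly. Phospho/total should look almost normal, falsely suggesting that collagen Q is irrelevant.

Matrix loss can thus alter surface receptor without altering the total. Unlike posture, the blot cannot be decomposed afterwards, so extra dishes are needed. Treat unstimulated parallel cultures with membrane-impermeable biotin, quench, lyse and capture with streptavidin. Normalise captured MuSK to transferrin receptor. With both measures relative to wild type, divide phospho/total by this surface value, and present the overall and corrected results together.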